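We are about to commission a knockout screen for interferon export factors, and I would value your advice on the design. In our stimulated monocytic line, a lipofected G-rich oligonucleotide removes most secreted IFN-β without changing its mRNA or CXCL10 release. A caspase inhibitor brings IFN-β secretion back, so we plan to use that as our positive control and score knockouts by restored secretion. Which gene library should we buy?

Hold the purchase until you have measured translation. An export screen assumes interferon is being made, and CXCL10 cannot assure you of that, because it can escape a global shutdown caused by such DNA.

Compare your oligonucleotide, with and without inhibitor, against an equal mass of a control with thymines replacing the terminal guanines. Stimulate all three, add untreated cells and measure viability. Around eight hours, add 100 µg/ml cycloheximide and profile polysomes on 10–50% sucrose gradients at 254 nm. Spike four fractions equally with foreign RNA, extract, and express each transcript's 2^(Ct_spike − Ct_target) as a share of its total. Polysome loss, with IFNB1 lighter and CXCL10 heavier, means shutdown with escape.

In that case, choose a genome-wide library, since the sensor is unknown. Your positive control also needs checking, because caspase inhibition can restore secretion by greatly raising interferon mRNA while translation stays impaired. Measure mRNA and puromycin incorporation for it and every hit. An export library becomes reasonable if translation is normal and interferon accumulates in lysates.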